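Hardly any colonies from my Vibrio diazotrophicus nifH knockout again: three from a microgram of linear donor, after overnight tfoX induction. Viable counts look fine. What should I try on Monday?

My first bet is the donor's homology arms. Extend them to about 3 kb each if they are shorter. First, though, check your three colonies by PCR for both junctions and loss of nifH, since one correct clone may finish the job.

On Monday, run the knockout beside a no-DNA control and a donor that has worked before. Keep inducer in the sea salts, incubate statically for six hours or overnight, and allow two hours of recovery in rich medium.

If only the knockout fails, rebuild the donor and check its marker. If both donors fail, suspect weak competence or nucleases, so use a fresh tfoX transconjugant and gently wash the cells before adding DNA. If transformants are real but stay rare with both donors, try expressing qstR alongside tfoX, since DNA uptake also needs this second regulator and your strain may make too little. Your fallback is conjugating in a sacB suicide vector.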